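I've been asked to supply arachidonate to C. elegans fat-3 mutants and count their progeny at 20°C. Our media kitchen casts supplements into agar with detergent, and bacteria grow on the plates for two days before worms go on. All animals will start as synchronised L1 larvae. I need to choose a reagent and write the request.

Unequal ages would be the first worry with progeny counts, but synchronising deals with that.

I am feeding something that must get inside, and poor penetration can masquerade as no effect. The enzyme MboI digests DNA badly in thick fixed sections, possibly because it struggles to diffuse in. In worms, 50 µM free arachidonic acid can miss a dauer rescue that the methyl ester achieves, presumably through better uptake, and the salt may fail too.

However, that warning concerns lipid stirred into bacteria at seeding. Our lawns grow on detergent agar already containing it, which is an established delivery route for sodium salts. I'll request sodium arachidonate in the standard recipe, with the usual detergent-only controls.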